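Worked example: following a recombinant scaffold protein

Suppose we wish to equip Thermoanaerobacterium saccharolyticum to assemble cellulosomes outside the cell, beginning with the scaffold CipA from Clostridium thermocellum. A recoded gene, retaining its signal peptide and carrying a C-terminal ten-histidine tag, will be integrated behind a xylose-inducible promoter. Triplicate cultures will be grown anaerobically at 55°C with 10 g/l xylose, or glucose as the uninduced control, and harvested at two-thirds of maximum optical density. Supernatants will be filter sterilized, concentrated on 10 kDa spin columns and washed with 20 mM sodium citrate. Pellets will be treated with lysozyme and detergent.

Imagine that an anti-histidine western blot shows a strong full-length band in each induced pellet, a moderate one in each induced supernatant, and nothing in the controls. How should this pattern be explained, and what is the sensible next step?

I first ask what the glucose cultures control for. Their blank lanes tell me that the band is the induced, tagged protein. They say nothing about how it got outside, because those cells have no CipA to leak.

Could lysis account for the supernatant band, then? If the lanes represent equal culture volumes and the moderate band is roughly a third as intense as the strong one, about a quarter of the cells would have had to burst. That is implausible in growing cultures harvested well before maximum density, where I would expect a few percent at most. Filtration removes intact cells, and lysozyme and detergent touch only the pellet.

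The lanes may not be equivalent, though, because the supernatant was concentrated. If its lane represents twenty times more culture, the same band is only about 2% of the total, which leakage could supply. So I need the loading volumes before quoting any secretion efficiency. Still, CipA carries a signal peptide from another thermophilic Gram-positive bacterium, and this host has a Sec pathway and no outer membrane to cross. Export is the expected route. The strong pellet band fits that too, since such a large protein may be slow to cross the membrane and wall, and both populations would look full length on a gel.

My reading is that xylose induces full-length CipA and that some is most likely secreted, while much remains cell-associated. The sensible next step is to test whether the extracellular protein works, by binding it to cellulose and checking that it captures a cellulase bearing a type I dockerin. While preparing that material, I would run equal culture equivalents and probe for a cytoplasmic marker. A released fraction of CipA well above that of the marker would confirm secretion and show how much export needs improving.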